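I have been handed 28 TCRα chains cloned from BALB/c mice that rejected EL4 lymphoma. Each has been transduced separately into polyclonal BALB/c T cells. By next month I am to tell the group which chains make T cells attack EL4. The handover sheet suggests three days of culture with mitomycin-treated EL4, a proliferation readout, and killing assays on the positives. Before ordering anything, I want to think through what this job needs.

That first cut worries me. T cells can kill EL4 without measurably dividing in response to it, so I might throw away about half of my useful chains. The evidence for that fraction is thin, so I will also test some rejects for killing.

I need C57BL/6 splenocytes, which share EL4's MHC haplotype, as a parallel stimulator, with BALB/c splenocytes as their control. Any chain giving specific proliferation against either stimulator goes forward. I will then keep those that kill EL4 better than control T cells do and spare a BALB/c tumor.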